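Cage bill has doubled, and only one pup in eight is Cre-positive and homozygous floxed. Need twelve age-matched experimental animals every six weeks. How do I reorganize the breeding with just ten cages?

Switch to Cre-positive flox/flox crossed with Cre-negative flox/flox. Half the pups will be experimental and the rest littermate controls. If knockouts breed poorly, use a Cre-positive flox/+ parent, which gives one in four.

Set up three trios. At roughly six weaned pups per female every six weeks, expect about 18 experimental animals per cycle. Start matings together to keep ages within two weeks, and check that your facility permits trios with litters.

That leaves seven holding cages, or about 35 mice, so genotype before weaning, keep only what you need and use each cohort by nine weeks. Twelve of one sex would need four or five trios, making space tight.

Replace breeders at seven to eight months, and genotype for the deleted allele, since some Cre lines recombine in the germline.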